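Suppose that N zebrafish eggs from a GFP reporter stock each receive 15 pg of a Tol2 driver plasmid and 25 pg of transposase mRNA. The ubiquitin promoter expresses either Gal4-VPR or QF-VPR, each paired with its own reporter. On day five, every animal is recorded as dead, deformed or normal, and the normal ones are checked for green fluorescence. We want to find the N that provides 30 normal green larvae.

A usable larva must stay healthy, with probability h, and fluoresce given health, with probability g. The expected yield is Nhg, so N = 30/(hg), plus a margin.

Integration sustains driver expression, making h depend on the protein. Despite their shared VPR, Gal4's DNA-binding domain pushes h towards zero here, while most embryos tolerate QF's. As h vanishes, N grows without bound, and g probably falls too, because survival favours weak expression.

Therefore, raise h by choosing QF-VPR or restricting expression. Measure hg in a five-day pilot containing transposase, and only then calculate N.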